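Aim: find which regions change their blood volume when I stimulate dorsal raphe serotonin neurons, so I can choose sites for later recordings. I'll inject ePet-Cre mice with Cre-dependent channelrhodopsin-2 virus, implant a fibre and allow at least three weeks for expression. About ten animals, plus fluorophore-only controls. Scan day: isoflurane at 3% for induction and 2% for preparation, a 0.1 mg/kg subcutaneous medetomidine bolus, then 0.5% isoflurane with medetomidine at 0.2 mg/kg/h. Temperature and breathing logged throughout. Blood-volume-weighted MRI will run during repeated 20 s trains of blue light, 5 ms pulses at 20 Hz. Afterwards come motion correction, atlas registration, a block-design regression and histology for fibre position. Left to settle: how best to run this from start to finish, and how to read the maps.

The plan can run as written and should give usable maps for choosing recording sites. After preparation, inject intravenous iron oxide, hold temperature near 37 °C and allow roughly 30 minutes at 0.5% isoflurane. Shield the fibre junction, use about 5 to 10 mW at the tip, and separate trains by 40 to 60 s. Treat controls identically. Fit each mouse with a blood-volume response function and motion regressors, exclude misplaced fibres, then compare groups with correction for multiple comparisons.

With iron oxide, falling signal means rising blood volume, and pre- and post-contrast baselines allow conversion to percent change. Keep responses of both signs, since serotonin can excite or inhibit its targets. The controls reveal visual and heating effects.

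Could isoflurane stop the neurons following the light? It can lower their spontaneous firing, but it would have to counter a large, directly driven photocurrent to prevent evoked spikes. At 0.5%, well under half the surgical level, that is unlikely, and channelrhodopsin works under much deeper anaesthesia. The higher preparation dose will have largely washed out before scanning, so the regimen can stay.

The maps will show where raphe stimulation changes blood volume under light sedation, through direct or indirect pathways. I'll record first from regions with large, consistent responses that are absent in controls.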